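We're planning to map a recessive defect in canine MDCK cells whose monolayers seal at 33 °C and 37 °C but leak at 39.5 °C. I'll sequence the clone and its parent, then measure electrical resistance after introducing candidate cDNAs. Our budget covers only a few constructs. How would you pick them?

Give nonsense and frameshift alleles a place beside missense alleles, taking those that are homozygous and new in your clone. Looking only for a protein that unfolds when warm overlooks outright gene loss. Such loss makes mouse FM3A cells temperature-sensitive in the case of DIAPH3, although that may not carry over to dog epithelia.

Don't reject a gene because cells manage without it at 37 °C. Choose candidates broadly involved in building an epithelial barrier, and compare resistance with wild-type cDNA and empty vector at 33 °C and 39.5 °C.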